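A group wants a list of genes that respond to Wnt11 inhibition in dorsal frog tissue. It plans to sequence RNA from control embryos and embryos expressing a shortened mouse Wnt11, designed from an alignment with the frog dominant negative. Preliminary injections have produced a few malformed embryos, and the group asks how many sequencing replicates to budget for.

Compare nearby endpoints before budgeting. Expression changes depend on inhibition, which depends on how much protein accumulates and how well it interferes. Alignment guarantees neither: cutting 12 residues earlier strengthens human WNT11 yet weakens frog Wnt11b, leaving mouse uncertain. Required replicates scale roughly as variance divided by effect squared, so halving the effect quadruples them. Therefore, inject aligned, 12-residue-shorter and neighboring versions dorsally at equal doses. Choose one that accumulates well relative to full-length protein and increases absent pitx2c, since bilateral expression suggests overactivation. Budget from that construct's pilot.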